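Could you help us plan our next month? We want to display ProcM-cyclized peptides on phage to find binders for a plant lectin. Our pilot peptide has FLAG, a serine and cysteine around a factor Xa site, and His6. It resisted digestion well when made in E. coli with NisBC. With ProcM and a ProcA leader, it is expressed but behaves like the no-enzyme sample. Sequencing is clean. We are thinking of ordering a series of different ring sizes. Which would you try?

Hold the ring size constant and replace FLAG with HA first. ProcM has to process your tags along with the core, and its breadth on natural peptides need not cover something as charged as FLAG. Every member of your size series could fail for that same reason.

1. Express the HA and FLAG versions in parallel. Capture by His6, detect the other tag, and express the digested signal as a percentage of the mock-digested signal.
2. Set background by omitting ProcM and by mutating each ring residue to alanine. Try threonine for serine too, since lower but lasting resistance points to enzymatic closure.
3. If HA also fails, check ProcM on a natural substrate, looking for 18 Da losses and confirming rings by fragmentation.
4. If HA works, repeat the assay with the precursor linked to the C-terminus of pIII. Sec-exported N-terminal fusions are unlikely to display the ring.

The case for HA is limited, and charge is only the suspected cause, which is why I would keep FLAG in the comparison.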